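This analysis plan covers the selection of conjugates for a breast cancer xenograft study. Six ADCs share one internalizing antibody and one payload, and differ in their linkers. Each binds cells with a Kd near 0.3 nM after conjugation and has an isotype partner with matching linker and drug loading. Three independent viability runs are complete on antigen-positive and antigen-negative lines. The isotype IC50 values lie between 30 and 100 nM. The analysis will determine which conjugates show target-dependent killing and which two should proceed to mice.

Candidates will be required to kill antigen-positive cells more potently than their isotype partners.

Such a requirement misleads when an antibody's Kd lies well above the concentration at which background killing occurs. The cells then die before the target is engaged, and a moderate binder that might excel in tumors appears inactive. Here, every conjugate has a Kd near 0.3 nM. At the lowest isotype IC50, occupancy is C/(C + Kd) = 30/30.3, or about 99%. Failure to beat isotype will therefore reflect poor selective delivery. With one shared antibody, there is also no range of affinities to preserve.

1. We will normalize each plate to its untreated and cell-free wells and fit a four-parameter logistic curve for each conjugate in each run. An IC50 beyond the tested range will be reported as a bound.
2. We will calculate selectivity as the matched isotype IC50 divided by the candidate IC50, and report the geometric mean and range across runs.
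3. We will exclude candidates with less than tenfold selectivity, which is this project's working threshold.
4. We will check that each remaining candidate resembles its isotype partner on antigen-negative cells. Unexpected killing there will prompt testing for free payload and aggregation.
5. We will rank the passing conjugates by selectivity and depth of killing, and advance the best two that meet our quality and plasma stability specifications. If fewer than two pass, only those will proceed.
6. We will compare the finalists in xenografts with vehicle and their isotype partners, using equimolar doses and matched drug loading. Dose levels will be about threefold apart, and tumors will be followed for six to seven weeks.

The final choice will rest on durable tumor control and tolerability. No animals will be allocated to conjugates that fail the culture criterion.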